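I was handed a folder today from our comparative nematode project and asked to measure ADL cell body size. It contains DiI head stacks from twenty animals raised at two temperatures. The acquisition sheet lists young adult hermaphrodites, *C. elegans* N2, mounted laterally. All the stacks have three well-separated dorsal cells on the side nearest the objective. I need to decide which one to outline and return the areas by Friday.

The usual approach is to take the middle dorsal cell as ADL, and its weakness is that it assumes the same neurons fill as in the reference animal. That would fail in *Pristionchus pacificus*, where the trio is probably ADF, ASK, ADL and I would end up measuring ASK. With those worms I would first find ADL by its axon route.

My sheet says adult N2, however. This is the reference animal, and its filling pattern is normal, so I can read ASK, ADL, ASI from the front and use the middle cell.

I will hide the temperature labels, check the pixel calibration and orient each head. Then I will find the section where the middle cell is largest and outline it using the same boundary rule throughout. I will measure only the near side, giving one area per animal, and flag saturated images whose edges are unreliable. After restoring the labels, I can compare the groups and send the values as ADL areas. Nothing here calls for extra staining.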